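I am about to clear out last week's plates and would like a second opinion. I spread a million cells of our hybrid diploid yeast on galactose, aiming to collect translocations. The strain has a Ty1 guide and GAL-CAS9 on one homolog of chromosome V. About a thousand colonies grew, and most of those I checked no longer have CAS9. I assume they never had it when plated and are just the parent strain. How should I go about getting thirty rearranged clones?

The usual response is to discard such colonies as untouched escapers, but that assumes the loss came before any cutting. More likely, Ty1 breaks caused it while altering other chromosomes too.

Keep your plates. Pick colonies regardless of CAS9 status, cure the guide plasmid and sequence a dozen first, since the evidence is still thin. Expect around three alterations each besides aneuploidy, about half of them structural. Record the event that removed CAS9 separately.

If you need more clones, two to four hours of galactose should yield similar genomes with far less killing.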